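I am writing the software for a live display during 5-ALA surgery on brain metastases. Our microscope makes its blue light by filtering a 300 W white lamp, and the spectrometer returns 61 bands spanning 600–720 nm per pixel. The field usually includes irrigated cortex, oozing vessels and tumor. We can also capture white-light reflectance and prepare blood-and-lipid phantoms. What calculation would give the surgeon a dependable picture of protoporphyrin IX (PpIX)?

Fit a linear background with an unrestricted slope, and fade each pixel according to the uncertainty of its PpIX estimate.

It seems natural to make the baseline descend, as autofluorescence does. Your lamp, however, sends some red light through its filter, and the tissue reflects it back. This adds an ascending component that can be the stronger one, and neither dark frames nor response calibration will cancel it. A descending-only model would give looser estimates and likely miss some weak signal.

Implement the following sequence.

1. Solve F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60 at each location. The Pₖ are photoproduct references. Enforce a ≥ 0 and cₖ ≥ 0, but put no sign restriction on b₁ or b₀.

2. Test the model on blank phantoms, healthy cortex and reflections from irrigation fluid. Only a consistent residual shape justifies adding curvature or a measured spectrum of the leak.

3. Precompute (AᵀA)⁻¹ for your design matrix A, then scale it by each pixel's residual variance. Convert the variance of a into a 99.99% confidence half-width h, which is about 4.2 standard errors with your band count. Render opacity as max(0, 1 − h/a), returning zero if a is zero. Sensitivity near oozing vessels will be far worse than on clean cortex, so no single concentration threshold suits both.

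4. To show concentration, divide the fluorescence by Rx·Rm^p, taking Rx from calibrated 465–485 nm reflectance and Rm from 625–645 nm. Tune p, the bounds on the correction, and the scale on phantoms across realistic absorption and scattering. Flag values from tissue with less than about 1% blood.

5. Run serial dilutions beside matched blanks, demand a contrast-to-noise ratio greater than three, and cross-check with a contact probe.

Clinical experience with this calculation is slight. Label the display as PpIX, because it has not been validated as a tumor diagnosis.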